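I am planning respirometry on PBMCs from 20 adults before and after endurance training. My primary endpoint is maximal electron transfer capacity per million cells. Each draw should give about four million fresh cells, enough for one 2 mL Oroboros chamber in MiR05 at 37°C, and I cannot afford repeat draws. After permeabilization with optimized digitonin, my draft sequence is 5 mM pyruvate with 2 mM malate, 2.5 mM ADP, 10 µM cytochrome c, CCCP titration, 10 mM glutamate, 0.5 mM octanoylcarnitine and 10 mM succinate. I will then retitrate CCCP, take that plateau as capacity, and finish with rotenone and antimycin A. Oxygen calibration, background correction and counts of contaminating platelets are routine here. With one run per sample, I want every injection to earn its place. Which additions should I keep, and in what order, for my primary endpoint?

The plateau I care about comes after succinate, so everything before it has to either raise that plateau or help me trust it. The first CCCP titration looks doubtful on both counts. Uncoupler stimulates respiration only up to an optimum and then inhibits it, and I find that optimum by slightly overshooting. With four million PBMCs on pyruvate and malate, the flux will be small and the turning point hard to see. I can't remove any excess, and prolonged depolarization could impair uptake of the later substrates. Retitrating only adds more. I would be risking my primary endpoint for a secondary one.

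Octanoylcarnitine raises a similar problem less obviously. Another fuel helps only while electron supply is limiting. With pyruvate, glutamate, malate and succinate already feeding the quinone pool, I expect little extra from fatty acid oxidation in these cells. Meanwhile, 0.5 mM of an amphiphilic acylcarnitine, with very little cell material and digitonin already present, might disturb membranes or tie up free CoA. I'm not sure it would inhibit, but the likely gain is small, and adding it before succinate would hide any loss of final capacity. If training changes fatty acid handling, that loss might not even cancel between visits.

Glutamate is different. It offers another route to NADH if pyruvate dehydrogenase is limiting, with little reason to expect harm at 10 mM. Succinate is essential, and 10 mM should largely overcome competition from 2 mM malate. Whether 2.5 mM ADP fully saturates phosphorylation hardly matters once I uncouple. Cytochrome c both reveals and compensates for outer membrane damage. Digitonin is already optimized, and platelets and background are accounted for. Rotenone and antimycin A follow the plateau, so they can't depress it, and I need the residual rate for subtraction.

I'm confident about removing the early titration and moderately confident about dropping octanoylcarnitine, so both go. After digitonin, I will add pyruvate with malate, ADP, cytochrome c, glutamate and succinate, then titrate CCCP once, in small steps, until flux stops rising. Rotenone and antimycin A finish the run. The highest stable rate minus the residual rate, per million cells, will be my capacity with NADH-linked substrates and succinate at both visits.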